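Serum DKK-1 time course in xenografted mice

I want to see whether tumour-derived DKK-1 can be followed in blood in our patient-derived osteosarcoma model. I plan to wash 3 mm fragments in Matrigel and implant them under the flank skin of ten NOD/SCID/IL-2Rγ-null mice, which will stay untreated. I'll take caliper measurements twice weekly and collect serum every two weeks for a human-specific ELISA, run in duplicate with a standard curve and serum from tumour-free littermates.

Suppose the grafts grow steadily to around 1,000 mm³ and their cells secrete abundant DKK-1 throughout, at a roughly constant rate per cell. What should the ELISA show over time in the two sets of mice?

Human DKK-1 should become detectable in the grafted mice and rise roughly in step with tumour volume, while the tumour-free littermates stay at assay background throughout.

DKK-1 is a small secreted protein that clears from blood quickly compared with the weeks over which a graft grows. Its serum concentration therefore reflects current production, which, at a constant rate per cell, follows the number of viable tumour cells. A 3 mm fragment is roughly 15–30 mm³, so growth to 1,000 mm³ is an increase of about 30- to 70-fold. The earliest samples may fall below the detection limit while the graft is small and gaining a blood supply, but later ones should climb clearly. The rise may lag behind caliper volume at the end if the centres become necrotic. The littermates have no human cells, and a human-specific assay will not register their mouse DKK-1.

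Might growth under the skin, away from bone, change this? The site would have to suppress secretion or keep the protein out of the blood. Here the cells secrete abundantly throughout, and a graft growing steadily to that size is vascularised, so neither applies. The flank is suitable for asking whether the protein can be followed in this model.

Plot each mouse's concentration against its volume at each bleed, and dilute late sera as needed to keep them on the standard curve. You should see a clear positive relationship.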